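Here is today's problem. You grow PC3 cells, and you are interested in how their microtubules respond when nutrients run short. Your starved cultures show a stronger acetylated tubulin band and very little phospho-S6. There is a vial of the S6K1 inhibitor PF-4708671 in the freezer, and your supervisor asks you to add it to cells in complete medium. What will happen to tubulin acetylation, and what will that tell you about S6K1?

Measure the kinase's own phosphorylation alongside its activity, and predict that the drug will lower acetylation. Many of you expected a rise, because starvation also switches S6K1 off. Others expected nothing, because the protein is still there. Both answers overlook Thr389. Starvation leaves that site dephosphorylated, whereas this drug leaves it hyperphosphorylated, which reportedly favors the nucleus. Our working model says that acetylation depends on the dephosphorylated form in the cytoplasm, so the drug drains the very pool that starvation fills.

First, write down what each treatment does to the kinase's abundance, activity, phosphorylation and location. Unless all four agree, you cannot assume that one stands in for another.

Second, set up a range of doses for about three hours and a range of times at about 10 µM. Match the vehicle throughout, and starve a separate dish.

Third, probe each lysate for six things: phospho-Thr389, total S6K1, phospho-S6, total S6, acetylated tubulin and total α-tubulin.

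Fourth, divide acetylated by total tubulin, then divide that by the same ratio in the control. Expect the number to drop with dose and time. Your own series must tell you how far.

Fifth, read the pattern. With the drug, phospho-S6 and acetylation should go down while phospho-Thr389 goes up. That darker band does not mean your inhibitor failed. With starvation, both phosphorylation signals should go down while acetylation goes up.

Sixth, deplete S6K1 and put it back, remembering that S6K2 can compensate. The drug should look like depletion.

Finally, be modest. The inhibitor evidence is confined to one line, and a fall could also mean that catalysis matters or that another target was hit. To find out, treat cells lacking S6K1, separate nuclei from cytoplasm, and try rescue with kinase-dead, non-phosphorylatable and phosphomimetic variants. And do not carry this prediction over to rapamycin, which lowers Thr389 phosphorylation.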